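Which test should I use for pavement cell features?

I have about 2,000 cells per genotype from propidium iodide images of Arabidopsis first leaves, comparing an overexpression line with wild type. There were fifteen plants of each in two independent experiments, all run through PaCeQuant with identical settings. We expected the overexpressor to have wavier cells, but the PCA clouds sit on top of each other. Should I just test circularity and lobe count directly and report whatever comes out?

Trace a sample of cells chosen independently of PaCeQuant before you run those tests. PCA can hide a modest shift, so direct comparisons are sensible, but they would use the same cells. The program can have trouble segmenting the biggest, waviest ones. If your line makes more of those, its phenotype may never have reached the spreadsheet, however many rows you have. Identical settings don't help, because the losses depend on shape.

Begin by viewing the outlines on top of your originals. For each genotype, count the complete, in-focus cells left out or cut into pieces, and note what they look like.

Then have a colleague disguise the filenames. Run a line from corner to corner of each field and outline every complete, in-focus cell it touches in ImageJ, however awkward. Around 60 to 100 cells per genotype in each experiment, spread over your fifteen plants, is workable.

Get area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Wavier cells usually score lower on the last two. Plot traced and automated distributions together for each genotype, looking for large or low-circularity cells that appear only in yours. The line itself tends to catch big cells, so also sort your tracings into those PaCeQuant found and those it missed, and compare them. If a cell measured both ways gets different values, that is an outlining difference.

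Now estimate overexpressor minus wild type with each method, taking the plant as your unit. Go with the traced values if the estimates disagree or detection depends on shape. Don't apply a correction factor, since the discrepancy needn't be constant. You can still show lobe counts and PCA, labeled as covering detected cells only. To claim no change, you need a traced confidence interval that excludes a meaningful effect.

This bias hasn't been characterized across stains or versions, and your line may really be normal. If almost every cell is outlined properly and the methods match throughout, keep the automated results.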